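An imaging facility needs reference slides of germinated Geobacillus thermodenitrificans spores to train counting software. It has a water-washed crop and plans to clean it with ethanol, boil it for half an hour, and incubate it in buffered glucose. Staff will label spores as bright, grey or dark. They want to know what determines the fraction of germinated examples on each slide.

A spore darkens in glucose only if preparation has left it responsive. Let r be the responsive fraction and g the chance that such a spore germinates within four hours. Ignoring background, the germinated fraction is p = rg. Counting n independent spores gives a standard error of √[p(1−p)/n]. More counting therefore improves precision but cannot repair a small r.

If ethanol and heat independently activated fractions e and h, using both would give r = 1−(1−e)(1−h), at least as much as either. That assumption fails here. Each works alone, but ethanol followed by boiling drives p to about 0.05 or less. The mechanism is unproven.

It follows that the facility should choose one activation: either 50% ethanol for an hour at 25 °C with four water washes, or 100 °C for 30 minutes followed by ice.

Because evidence covers few strains, verify this by varying only the treatment. Give portions of three independent crops neither, each alone, or ethanol then heat. Incubate at 55 °C with and without 100 mM glucose, scoring 100–150 spores initially and at four hours.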